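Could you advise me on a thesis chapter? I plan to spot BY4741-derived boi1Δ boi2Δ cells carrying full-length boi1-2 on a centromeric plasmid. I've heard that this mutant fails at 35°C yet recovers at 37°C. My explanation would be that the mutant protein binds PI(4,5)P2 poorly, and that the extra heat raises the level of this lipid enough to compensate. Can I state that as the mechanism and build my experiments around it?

You can state the growth pattern, but offer the mechanism only as a hypothesis. This strain grows at 26°C, fails at 35°C and grows quite well at 37°C, so the outer temperatures alone would hide its defect. Extra Mss4, the kinase that makes PI(4,5)P2, partly rescues it at 35°C. That fits your idea without proving either weaker binding or compensation at 37°C, and a stronger general stress response could also explain the recovery.

Build on the phenotype itself. Spot dilutions beside wild type at 26, 30, 35 and 37°C, score after two days, and use 35°C as your restrictive temperature.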